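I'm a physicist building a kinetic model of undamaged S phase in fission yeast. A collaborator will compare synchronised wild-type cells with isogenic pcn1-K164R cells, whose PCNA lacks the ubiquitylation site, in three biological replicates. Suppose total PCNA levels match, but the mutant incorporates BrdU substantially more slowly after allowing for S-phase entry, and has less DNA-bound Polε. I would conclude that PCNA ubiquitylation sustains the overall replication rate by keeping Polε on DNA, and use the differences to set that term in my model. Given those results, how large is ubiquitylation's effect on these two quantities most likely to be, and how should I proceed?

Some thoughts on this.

The comparison measures the effect of replacing lysine 164, and I need to know how much of that runs through ubiquitin. Matching total PCNA rules out simple shortage, and correcting for S-phase entry removes a timing explanation. Replicates address noise, but they would faithfully reproduce any other effect of the substitution.

Once made, PCNA must be loaded, stay on DNA and bind its partners. Only part of the pool is ubiquitylated at any moment, whereas every subunit in the mutant carries arginine. The substitution also blocks other modifications at that site, including SUMO, and could alter the clamp's behaviour without changing its abundance.

Where would ubiquitin most plausibly act? PCNA is loaded repeatedly on the lagging strand, where Polδ depends heavily on it. Polε is held at the fork mainly by the CMG helicase and binds PCNA comparatively weakly. I would therefore expect ubiquitin to matter more for lagging-strand completion and gap filling than for Polε retention. Less DNA-bound Polε could simply mean fewer active forks, which would also lower BrdU incorporation, so the two readouts do not independently support the proposed mechanism.

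The separating experiment is to remove the ubiquitin ligase Rhp18 while leaving the lysine intact. I would ask for rhp18Δ and the rhp18Δ pcn1-K164R double mutant alongside the original strains. If all three mutants match, the ubiquitin attribution becomes credible. If rhp18Δ resembles wild type while both K164R strains are impaired, the large defect belongs to the substitution.

My expectation, with moderate confidence, is that ubiquitylation's own effect is much smaller than the measured differences: modest for bulk BrdU incorporation and near zero for Polε binding, although not all labs' results agree on this. Leave the Polε retention term at zero for now, and fit any ubiquitylation effect from the wild-type versus rhp18Δ comparison.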